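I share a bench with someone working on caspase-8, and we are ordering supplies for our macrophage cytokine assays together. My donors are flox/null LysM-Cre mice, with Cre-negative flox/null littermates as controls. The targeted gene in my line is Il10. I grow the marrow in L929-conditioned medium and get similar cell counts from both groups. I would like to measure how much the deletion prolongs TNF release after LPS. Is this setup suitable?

Cytokine readings come from the cells that survive a week of differentiation, so they can mislead when deletion kills progenitors. That is the suspected trouble with Casp8 flox/null LysM-Cre marrow in L929 medium, where one excision may remove an essential protein early and leave escapers behind. For that gene, flox/flox donors and 100 ng/mL recombinant M-CSF can work without necroptosis rescue, though labs report mixed success and your benchmate should check yield and deletion.

Your target is Il10, which progenitors do not need in order to become macrophages. Early excision should give escapers no such advantage, and the null allele simply makes complete deletion easier. Go ahead with your existing mice and medium.

Use one batch of conditioned medium for both groups, replate equal numbers on day 6, and add 10 ng/mL LPS the next day. Collect supernatants at 3, 6, 12 and 24 hours, including unstimulated wells. As with any conditional knockout, confirm excision by PCR, and check that secreted IL-10 has dropped. Then compare TNF time courses across mice, noting that your controls are heterozygous.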